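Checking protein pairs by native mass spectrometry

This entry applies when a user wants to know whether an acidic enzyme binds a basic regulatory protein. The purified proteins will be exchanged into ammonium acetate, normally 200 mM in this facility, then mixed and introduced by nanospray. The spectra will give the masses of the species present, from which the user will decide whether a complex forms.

1. Prepare nearly salt-free samples alongside the usual ones, because ammonium acetate also weakens charge attraction. Adenovirus hexon and lactoferrin are mostly complexed at 5.85 mM but give little complex at 20 mM. Other pairs may differ, so try 5.85 mM and compare.

2. Exchange both stocks and check for precipitation, since carried-over salt counts and aggregating proteins are unsuitable.

3. Measure each protein alone and mixed, requiring the combined mass, because a missing signal proves nothing.

4. If only the dilute sample shows complex, report low-salt binding without claiming specificity or physiological relevance.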